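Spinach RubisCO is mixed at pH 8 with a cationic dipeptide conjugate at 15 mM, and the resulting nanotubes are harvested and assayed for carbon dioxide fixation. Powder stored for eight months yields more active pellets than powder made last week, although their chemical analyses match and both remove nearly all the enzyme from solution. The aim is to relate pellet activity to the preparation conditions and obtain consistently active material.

Start with a mass balance. If total peptide concentration is C and a fraction p is already assembled, the enzyme initially meets monomer at M = C(1 − p).

Write recovery as R = B × g(M), where B is the fraction bound and g is the relative activity left after exposure. Monomers of such conjugates can inhibit RubisCO while their nanotubes barely affect it, so g falls as M rises. The mechanism is unresolved, and no particular curve should be assumed.

Both powders share C and have B near one. Storage can raise p, however, which lowers M and raises R. Weighing out equal amounts therefore fails to standardize the exposure. Check this explanation by electron microscopy and by assaying fresh peptide and isolated tubes, at equal concentrations, against enzyme alone.

To maximize R, bring M close to zero before RubisCO enters. First raise p by briefly sonicating the peptide alone and leaving it for three days at room temperature. Next remove the remaining monomer by pelleting (400,000 g, one hour, 4 °C) and exchanging the buffer. Finally, incubate with enzyme for 16–20 hours at 4 °C and repellet. B can remain high because RubisCO binds completed surfaces.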